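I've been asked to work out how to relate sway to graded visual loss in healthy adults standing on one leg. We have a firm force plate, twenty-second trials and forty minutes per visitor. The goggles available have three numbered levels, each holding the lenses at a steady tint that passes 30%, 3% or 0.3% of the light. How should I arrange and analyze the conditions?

Numbered levels make me ask whether the dial moves anything besides the quantity I care about. If it does, two influences can offset each other and scramble the ranking.

Strobe goggles that lengthen only the dark interval have this problem, since they block more vision while flickering more slowly. Healthy single-leg sway levels off by about 50% occlusion, and people with chronic ankle instability may do worse at the faster, supposedly easier setting.

That ambiguity needs a flicker rate that shifts with level. My lenses hold steady, so each step simply admits less light, and I can treat the levels as an ordered dose. I'll record a clear-lens baseline and all three tints, counterbalance their order as usual, and plot center-of-pressure velocity against log transmission.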